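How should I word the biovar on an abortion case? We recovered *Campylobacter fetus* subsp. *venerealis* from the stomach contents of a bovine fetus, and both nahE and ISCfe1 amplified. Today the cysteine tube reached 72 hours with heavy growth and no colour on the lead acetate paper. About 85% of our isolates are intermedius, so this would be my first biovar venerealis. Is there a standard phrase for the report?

Send it today as "*C. fetus* subsp. *venerealis* isolated, biovar pending". The diagnosis holds for either biovar, but yours is still about a coin toss.

Imagine a hundred of your isolates. Fifteen would be venerealis and leave the paper white. Roughly a fifth of the 85 intermedius would also be white at 72 hours, which is about as many again. Heavy growth does not tell these groups apart.

Give the tube two more days at 37 °C, sealed in microaerobic conditions with your uninoculated control. Most of the stragglers show up by day five. If the paper blackens and the control does not, write intermedius.

Otherwise, request the L-cysteine transporter PCR. A band at 310 bp supports venerealis, while one at 714 bp means you should report intermedius and mention the negative strip. If you cannot get PCR, write "presumptive biovar venerealis, lead acetate negative on cysteine medium at five days".

There isn't much validation behind the longer incubation yet, so track how both readings match PCR in your lab.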